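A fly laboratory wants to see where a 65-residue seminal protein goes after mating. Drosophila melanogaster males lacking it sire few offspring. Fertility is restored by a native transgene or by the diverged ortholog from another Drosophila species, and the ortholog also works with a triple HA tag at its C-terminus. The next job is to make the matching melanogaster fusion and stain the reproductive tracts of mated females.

Test the new fusion for restored fertility before relying on it, and build a single-HA version and a differently positioned tag alongside it. This follows from how each observation arises.

Rescue requires both adequate expression and active protein. Exchanging orthologs tests their shared activity. Adding a tag also probes terminal packing, charge and processing, which need not be shared. One fusion can therefore work fully while its counterpart does nothing.

Expression varies among lines, but every line inherits the construct's defects. If untagged lines rescue with probability p, then n independent lines of an equally active fusion all fail with probability (1 − p)^n. Setting this to 0.05 gives n = ln(0.05)/ln(1 − p), rounded up. For an inactive fusion, no n suffices. Count offspring against wild-type, null and untagged controls, and redesign when several lines secrete intact protein without rescue.

Staining requires only delivery of the epitope, so even correctly located protein may be inactive. If native fusions fail, image the working ortholog as a declared surrogate. Verify its location by blotting fractions for untagged native protein, with compartment markers and a lysis control.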